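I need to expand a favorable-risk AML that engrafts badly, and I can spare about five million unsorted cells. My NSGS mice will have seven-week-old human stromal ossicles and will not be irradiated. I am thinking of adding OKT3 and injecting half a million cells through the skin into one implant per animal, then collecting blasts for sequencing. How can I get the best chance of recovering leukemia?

Give the cells intravenously. With weak, unsorted AML in these mice, about half of samples produce human T-cell outgrowth after injection into the implant despite OKT3, and the resulting graft-versus-host disease could leave you nothing to sequence. The same pretreatment holds T cells down when the cells go into a vein.

Add 5 µg OKT3 to your five million cells, wait 15–30 minutes and inject 0.5 million per mouse, unwashed. Weigh the animals regularly and measure blood CD3 every 2–4 weeks, treating 1% or more human CD45+CD3+ cells as expansion. Count leukemia separately, as 1% or more human CD45+ cells with CD33, CD34 or CD14.

Collect at 24 weeks unless welfare requires it earlier. Process the ossicles on their own, since they can contain a graft that blood misses.

Not every lab gets the same outcome, so test your strain by assigning three mice from this preparation to ossicle injection and comparing CD3 and final ossicle engraftment. Commit the other seven to the tail vein.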